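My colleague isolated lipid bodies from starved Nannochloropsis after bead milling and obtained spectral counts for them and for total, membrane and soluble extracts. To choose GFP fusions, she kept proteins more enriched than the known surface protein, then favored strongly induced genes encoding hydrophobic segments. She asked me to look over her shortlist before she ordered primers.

The shortlist needs rebuilding. A genuine surface protein can be abundant yet unenriched against all three extracts, so its ratio is no yardstick for candidates or preparation quality. Intact stained droplets and plentiful marker justify continuing. She should average each protein's share of length-corrected counts across replicates and admit the top tenth regardless of enrichment. With obvious contaminants excluded, the most abundant should get most constructs. Her induction and hydrophobicity preferences should not displace them, since residents need neither trait. The basis for this ranking is narrow, so lipid costaining must settle each case.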